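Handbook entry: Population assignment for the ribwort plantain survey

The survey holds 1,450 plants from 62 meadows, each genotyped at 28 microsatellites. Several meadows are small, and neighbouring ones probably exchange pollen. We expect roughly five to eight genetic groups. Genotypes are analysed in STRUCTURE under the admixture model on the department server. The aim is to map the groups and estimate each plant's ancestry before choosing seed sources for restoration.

1. Run every K from 1 to about 15 separately, with at least ten independent replicates each, because comparison across these runs is the basis for choosing K. There is no reason to go into the hundreds. That need arises in BAPS, where K is a ceiling that also shapes the starting partition, so large samples can lose small, weakly distinct groups and should be checked against a site-level score. This survey uses STRUCTURE, which fixes K for each run. Entering 500 would simply fit a model with 500 populations.

2. Use correlated allele frequencies and keep the same plants and loci throughout. The correlated model suits closely related populations, and constant input keeps the runs comparable.

3. Start with 100,000 burn-in iterations and 500,000 sampling iterations. Inspect the likelihood and alpha traces, and lengthen the runs if they drift, since an unsettled chain gives unreliable ancestry estimates.

4. Plot the mean and spread of the estimated log probability of the data against K. Extend the range if it is still clearly rising at 15. Treat delta K as supporting evidence only, because it tends to favour the broadest division and cannot assess K = 1.

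5. Align cluster labels among replicates and compare the memberships. Labels are arbitrary, and runs that reach different solutions should be shown separately. Do not judge these runs against a BAPS score for grouped meadows, because the programs use different models and their scores are not comparable.

6. Map ancestry at each plausible K and reanalyse the major groups separately if finer structure matters. Uneven sampling can obscure small groups. Screen unexpected clusters for clones and siblings, which can resemble populations.

7. Record the K range, run lengths, replicate counts and reasons for the final choice, so that others can repeat the work. Then use the ancestry estimates to shortlist seed meadows.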